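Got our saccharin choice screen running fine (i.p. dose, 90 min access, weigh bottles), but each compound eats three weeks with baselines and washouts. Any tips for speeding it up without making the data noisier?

The biggest saving is to stop rebuilding the baseline for every compound. Train one cohort to stability once, including daily vehicle injections, then test on a rolling schedule, which should get you through one or two treatments a week.

- Run compound on Tuesday and Friday, and vehicle on the other days. Monday and Thursday serve as both baseline and washout check. Unfamiliar or spaced injections can raise water intake and so lower sucrose preference. Saccharin may differ, so skip the extra vehicle days if water stays at uninjected levels without them.
- Allow at least five half-lives, including active metabolites, and dose again only when water and saccharin intake are back within each mouse's usual range, say 15 to 20% of baseline for saccharin. Long-acting compounds will still need longer.
- Rotate treatments in a Latin square, including a blinded vehicle slot, so drift doesn't masquerade as a drug effect.
- Screen at one well-tolerated dose, and save dose-response curves for hits, confirmed in fresh mice.
- Keep the test time fixed and saccharin on the same side within each vehicle and drug pair, balancing sides across mice. Analyse grams consumed from each bottle as well as preference, since tiny water volumes make the ratio noisy.

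Watch for conditioned taste aversion, because a compound that causes malaise can suppress saccharin drinking long after it clears. Familiar saccharin reduces the risk, but rest or replace mice that don't recover.

Try the shorter schedule first with a compound you've already characterised. If the effect size and variability hold, switch over. Otherwise, use weekly dosing with two staggered cohorts.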